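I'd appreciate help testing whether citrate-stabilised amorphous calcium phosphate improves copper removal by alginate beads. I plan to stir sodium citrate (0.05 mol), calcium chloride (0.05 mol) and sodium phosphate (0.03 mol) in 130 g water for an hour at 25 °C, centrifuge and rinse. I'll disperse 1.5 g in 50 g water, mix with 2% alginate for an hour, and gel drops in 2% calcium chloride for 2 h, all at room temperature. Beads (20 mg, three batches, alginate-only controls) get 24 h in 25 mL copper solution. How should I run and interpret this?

Alginate entrapment works most simply with insoluble, stable fillers such as clay or charcoal. Amorphous calcium phosphate is more reactive, so the question is whether it behaves well enough through these steps.

It could first release calcium and gel the alginate prematurely. That would require roughly millimolar free calcium, whereas a well-rinsed solid near neutral pH should supply less, particularly with citrate present. Some thickening is likelier than failure, provided that residual calcium chloride is washed out and the mixture is not acidified.

The filler must also keep its identity. Unprotected amorphous calcium phosphate can become apatite within hours in water, but citrate slows this considerably, making survival through room-temperature bead preparation plausible. Prolonged wet storage is less safe. Diffraction of the powder and finished beads would reveal apatite or coprecipitated calcium citrate.

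Finally, a conventional adsorption test assumes that the sorbent leaves the solution otherwise unchanged. This filler will partly dissolve in acidic copper solution, raising pH and releasing phosphate. Even a few milligrams could precipitate a substantial share of the copper, so removal cannot automatically be called adsorption. Copper phosphate retained in the beads still counts as useful capture, but loose precipitate should be counted separately.

The plan is workable, and the composite will probably remove more copper, mainly through calcium exchange and copper phosphate formation. Use fresh, rinsed beads and compare 20 mg dry-equivalent portions. Test roughly 25–400 mg/L copper at an initial pH of 4.5–5, since both bead types may nearly exhaust dilute solutions and conceal a difference. Include bead-free blanks and powder-only samples, record final pH, and compare with alginate controls held at that pH. Measure filtered, acidified supernatants and calculate uptake in mg/g as the concentration drop in mg/L multiplied by 0.025 L and divided by 0.020 g. Digest the recovered beads to confirm that they contain the missing copper.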